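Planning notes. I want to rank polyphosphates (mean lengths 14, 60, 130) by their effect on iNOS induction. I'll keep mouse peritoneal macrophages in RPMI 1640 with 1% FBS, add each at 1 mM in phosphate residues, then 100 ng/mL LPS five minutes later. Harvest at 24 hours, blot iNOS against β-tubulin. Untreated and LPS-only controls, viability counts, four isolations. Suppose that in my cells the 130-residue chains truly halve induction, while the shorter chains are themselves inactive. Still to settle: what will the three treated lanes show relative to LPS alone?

Your blot reports iNOS protein per unit of tubulin, so the question is whether anything besides active long chains could move that ratio. Free orthophosphate is one candidate, since the stocks may contain some and phosphatases can release more over 24 hours. But RPMI 1640 already contains about 5.6 mM phosphate. Even complete hydrolysis would add only 1 mM, roughly 18%, and partial breakdown would add less. iNOS induction would have to be extraordinarily sensitive to phosphate for that to mimic or mask a twofold effect. If the polymers did nothing, all three lanes should look like LPS alone.

Binding of calcium and magnesium also deserves a thought, because RPMI has only about 0.4 mM of each. At equal residue concentrations, though, all three preparations should bind broadly similar amounts. Chelation would not single out the longest chains, and any substantial effect from it would be at odds with your premise that the shorter ones are inactive at this dose.

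Finally, these lengths are means, so the 60-residue preparation may include some chains long enough to act. To rival the 130-residue preparation, that tail would have to be large or the response would have to saturate at a small fraction of your dose. With reasonably well fractionated material, I would expect a slight dip at most, and essentially none from the 14-residue preparation.

With LPS alone set to 1, expect about 1 for the 14-residue lane, about 1 for the 60-residue lane and about 0.5 for the 130-residue lane, with little or no iNOS in untreated cells. The experiment should identify the 130-residue chains as inhibitory and leave the two shorter preparations tied.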